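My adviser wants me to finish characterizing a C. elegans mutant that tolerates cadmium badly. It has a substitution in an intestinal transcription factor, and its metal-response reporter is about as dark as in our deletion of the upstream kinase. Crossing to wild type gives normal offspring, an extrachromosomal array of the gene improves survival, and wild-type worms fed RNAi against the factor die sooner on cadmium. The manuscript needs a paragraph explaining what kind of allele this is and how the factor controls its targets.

It reads like a broken activator. Yet a factor that represses until it receives the kinase signal would give the same picture if the substitution left it permanently repressing. Normal protein could mask it in heterozygotes and array carriers, and RNAi would hurt survival by preventing induction. The precedent is a single gene, so I cannot put odds on this, but I can test it.

First comes the experiment most likely to change my paragraph, which is knocking down the factor in the mutant. I will include wild type, run empty vector for both, and check transcript depletion. If the dark worms light up, their own protein was keeping them dark. I must score survival separately, since it should recover only toward the level of a null. Without verified knockdown, no change is inconclusive.

Second, I need nulls, preferably two independent ones. If RNAi restores the reporter, I can mutagenize the mutant, pick bright descendants and sequence the gene for new stop codons. Otherwise I will make deletions.

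Third, calling my allele m, I will compare m/m, m/+, m/null, null/+ and null/null with wild type. If m/m and m/null are both worse than null/null, the product is harmful, however healthy m/+ looks.

Fourth, I will measure several endogenous targets in wild type and nulls, with and without cadmium. Lost induction would show a positive role. Normal basal levels would leave repression open, because resting kinase activity may already relieve it.

Fifth, I will cross a null into the kinase deletion. Restored basal expression would show repression when signaling is absent, and together with lost induction would support a switch. The double should resemble the factor's single null, and weaker suppression would suggest other kinase outputs. Returning the wild-type factor should bring expression down again.

If m is no worse than the null in every readout and effective RNAi does not revert it, I will write "loss of function." Until I know, the paragraph gets the substitution, its recessiveness and its phenotypes, with no class or direction.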